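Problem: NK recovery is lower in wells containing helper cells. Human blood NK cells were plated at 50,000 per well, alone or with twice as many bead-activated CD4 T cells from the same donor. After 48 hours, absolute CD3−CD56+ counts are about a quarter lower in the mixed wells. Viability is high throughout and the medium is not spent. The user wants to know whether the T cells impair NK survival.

The missing cells may be just outside your gate. NK cells can take up CD3 from activated T cells they touch, and may look CD4-dim too, so requiring negativity undercounts them in mixed wells. Recount every condition as live CD56+ singlets expressing NKp46 or CD16. Retain CD3-dim and CD4-dim events, and reject those as bright as that well's T cells. Evidence for this transfer is limited, so confirm it by labelling NK cells with CFSE before the next culture and checking labelled singlets for CD3. Judge survival only from the corrected counts.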